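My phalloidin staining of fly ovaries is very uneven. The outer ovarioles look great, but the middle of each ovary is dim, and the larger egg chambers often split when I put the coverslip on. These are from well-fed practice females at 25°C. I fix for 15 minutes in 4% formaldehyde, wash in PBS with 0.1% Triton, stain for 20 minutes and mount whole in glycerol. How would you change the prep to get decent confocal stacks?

Separate the ovarioles and support the coverslip. The dim centre is most likely poor penetration into the intact ovary, and the large chambers are being crushed.

1. Dissect in PBS and comb the ovarioles apart with fine needles, opening the sheath but leaving them joined at one end for easy handling.

2. Fix for 20 minutes in 4% methanol-free formaldehyde with rocking, since methanol spoils phalloidin binding.

3. Wash three times for 10 minutes in PBS with 0.3% Triton.

4. Stain for one to two hours at room temperature, or overnight at 4°C, rocking in the dark. Use your usual phalloidin concentration with DAPI, and about 300 µl for five to ten pairs. Wash three more times.

5. Equilibrate in 50% glycerol, then antifade mountant for at least an hour, moving the tissue with a cut pipette tip.

6. Spread individual ovarioles on the slide and remove unwanted mature eggs. Use spacers of about 120 to 170 µm for large chambers, such as double-sided tape or coverslip pieces, then seal. Mount young stages separately with less clearance so they stay near the glass.

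If the signal still fades, see whether it follows depth. Dimming of both DAPI and phalloidin away from the coverslip suggests scattering by yolk, so try a glycerol or silicone objective and increase laser power with depth. Stage 14 eggs will stain poorly inside regardless, because their shells exclude the dye.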